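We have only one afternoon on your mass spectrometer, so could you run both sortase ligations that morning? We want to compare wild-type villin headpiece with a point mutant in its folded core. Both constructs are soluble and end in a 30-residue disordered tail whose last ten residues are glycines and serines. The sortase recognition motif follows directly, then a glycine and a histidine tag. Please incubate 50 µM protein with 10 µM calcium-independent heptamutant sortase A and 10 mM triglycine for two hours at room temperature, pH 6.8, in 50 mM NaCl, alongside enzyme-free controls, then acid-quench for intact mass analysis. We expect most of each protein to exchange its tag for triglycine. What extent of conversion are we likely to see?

Sortase exchange works best with an exposed motif, active enzyme and plenty of glycine nucleophile, so I need to see whether these villin constructs supply all three.

My first concern is access, since a motif close to a folded domain can react poorly. Here it follows thirty disordered residues, the last ten all glycine or serine, and has further residues after it. That spacing should also insulate it from the core mutation. A destabilized mutant might hide its tail by aggregating, but both constructs are soluble.

Next I consider the buffer. The absence of calcium would handicap wild-type sortase, but the heptamutant doesn't need it, and 50 mM NaCl is no obstacle. The pH is below the customary 7.5, which leaves less triglycine unprotonated. With an amine pKa near 8, I get about 6% free base, or 0.6 mM, still twelve times the protein concentration and continually replenished.

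Is two hours enough? Each enzyme needs only five productive turnovers. The protein is probably well below the Km, but even a modest effective efficiency of 50 per molar per second gives a half-time of about 23 minutes with 10 µM enzyme, allowing five half-lives.

The released tag can drive the reverse reaction, but it cannot exceed 50 µM against 10 mM triglycine, so equilibrium strongly favours product. The same excess should outcompete hydrolysis. Any hydrolysed protein would be 171 Da lighter than the product and easily resolved at this size. Acid stops the reaction, so waiting for the afternoon won't shift the result, and the enzyme-free controls will reveal any prior tag loss.

I expect high conversion for both proteins, probably around 90% or better, with a little tagged material remaining and little hydrolysis. I'll run both ligations that morning exactly as specified.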